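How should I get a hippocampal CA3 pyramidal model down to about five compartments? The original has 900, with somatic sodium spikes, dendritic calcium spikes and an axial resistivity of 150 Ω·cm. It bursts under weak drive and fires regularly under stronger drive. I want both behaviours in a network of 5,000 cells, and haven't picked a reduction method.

Best answer: Your cell's repertoire comes from two interacting spike sources, so pay attention to what separates them. The standard collapse conserves axial resistance but leaves a shorter tree. That can erase a firing pattern, probably through excessive coupling, even after membrane area is corrected.

Purkinje models can lose tonic firing this way, and neocortical pyramidal models can lose bursting. For CA3 I would suspect either, and you could end up crediting your circuit with a rhythm caused by 5,000 defective cells.

I'd make distance adjustable from the outset, although the evidence for this is one hand-tuned Purkinje model. Keep the soma, and merge the dendrites into three successive cylinders, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ. Connect them to the soma by one long, thin cylinder carrying the dendritic channels. Scale dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by the ratio of original to reduced dendritic area.

Now vary the connector's length at your 150 Ω·cm, updating that ratio. Missing bursts can mean too long as well as too short. Keep a length that matches the full cell under both weak and strong drive, and, as the connector isn't anatomical, check its synaptic responses before wiring the network.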